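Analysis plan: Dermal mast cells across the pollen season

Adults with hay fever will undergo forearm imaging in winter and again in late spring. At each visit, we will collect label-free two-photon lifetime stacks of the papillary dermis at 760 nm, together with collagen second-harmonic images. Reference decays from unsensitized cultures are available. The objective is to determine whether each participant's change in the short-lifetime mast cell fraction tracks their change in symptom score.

Conventional analysis would segment cells with a culture-derived intensity cutoff and regress the resulting fractions on symptoms, but this would selectively discard long-lifetime cells. Although brighter in unsensitized culture, they yield only about two-fifths of the short-lifetime signal in living dermis. Any seasonal loss of signal, such as from tanning, could therefore resemble a biological shift.

Because that ratio derives from one instrument and may differ in darker skin, a pilot will measure both groups at matched depths across our participants' skin tones. At constant, safe power, exposure will equal pilot duration multiplied by the photons required for fitting, divided by the long-lifetime group's binned count. Segmentation will retain faint, granular cells about 10 µm across.

In both seasons, selected fields will be reacquired with longer exposure and a lower cutoff. If the long-lifetime fraction increases, settings will be revised before imaging continues. Only then will changes in fraction be related to symptoms. Results will be described as lifetime groups, since their activation status in tissue is unproven.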